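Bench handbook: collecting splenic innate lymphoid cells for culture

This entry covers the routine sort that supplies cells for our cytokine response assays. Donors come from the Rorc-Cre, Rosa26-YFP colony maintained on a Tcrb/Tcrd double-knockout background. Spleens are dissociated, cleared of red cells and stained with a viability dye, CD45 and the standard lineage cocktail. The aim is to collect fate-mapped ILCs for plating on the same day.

Use the standard gate. An extra CD5 exclusion is needed in donors with T cells, because reporter-positive T cells with little surface CD3 can outnumber the ILCs. This colony makes neither αβ nor γδ T cells, so that step is unnecessary.

1. Select live, single, CD45-positive events to remove dead cells, doublets and stroma.
2. Exclude lineage-positive events, because B cells and myeloid cells are still present.
3. Collect the YFP-positive cells, since the label marks current or past Rorc expression.
4. Rerun a small aliquot to confirm sort purity before plating.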